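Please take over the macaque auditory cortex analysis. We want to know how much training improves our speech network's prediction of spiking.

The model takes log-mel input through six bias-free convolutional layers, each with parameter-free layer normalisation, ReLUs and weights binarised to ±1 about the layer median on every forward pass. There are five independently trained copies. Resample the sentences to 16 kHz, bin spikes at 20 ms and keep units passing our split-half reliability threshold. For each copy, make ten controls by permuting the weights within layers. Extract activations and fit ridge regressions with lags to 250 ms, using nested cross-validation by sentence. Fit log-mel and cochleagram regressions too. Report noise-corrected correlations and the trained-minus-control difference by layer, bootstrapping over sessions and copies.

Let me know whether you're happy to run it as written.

What matters most to me is how much training survives the permutation. In an ordinary network, shuffled weights retain their learned scale and distribution, while biases and normalisation gains may remain untouched, so the control is not really untrained. Here there are no biases or learned normalisation parameters, and binarising about the median makes half of each layer's effective weights positive and half negative. Permuting therefore gives a random balanced sign pattern, which is what a fresh independent initialisation would give after binarisation. Only the arrangement carries learning, and the shuffle destroys it.

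Could the control activations die out or explode over six layers? With a fan-in of roughly a thousand, random signs would amplify the signal about thirtyfold per layer, but normalisation resets that scale each time. Roughly half the ReLU inputs should remain positive, so I see little risk of an artificially silent baseline.

I also need to set the number of predictors against the data. Lags to 250 ms at 20 ms spacing give about thirteen delays, so a few hundred features become several thousand predictors. Ten minutes of distinct speech, as a rough example, would supply 30,000 correlated bins. That calls for regularisation, which nested ridge fitting provides, and trained and control models have identical widths and receptive fields. Holding out whole sentences prevents neighbouring bins from leaking between training and testing.

Resampling removes sound above 8 kHz, which macaques can hear, but speech has little energy there and both models lose the same information. Noise correction could become unstable as reliability approaches zero, but the threshold excludes those units. Finally, ten permutations cut the shuffle noise in each copy's baseline about threefold, and resampling sessions and copies avoids treating fifty controls as independent training runs.

I am happy to run it as written. I am fairly confident that the difference will measure what training adds within this architecture, with little risk of distortion from the controls.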